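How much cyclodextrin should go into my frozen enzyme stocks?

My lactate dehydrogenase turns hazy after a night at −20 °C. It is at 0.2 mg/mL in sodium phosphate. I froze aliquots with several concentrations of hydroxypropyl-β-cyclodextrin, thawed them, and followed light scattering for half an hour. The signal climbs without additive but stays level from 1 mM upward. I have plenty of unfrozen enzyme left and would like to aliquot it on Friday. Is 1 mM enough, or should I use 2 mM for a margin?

You can't choose either yet. Freezing does its damage before you start recording, and the largest particles dominate scattering. If cyclodextrin merely stops existing aggregates from growing, the trace stays level even with nearly all your enzyme insoluble.

Measure what remains in solution. Freeze a series from well below 1 mM to 100 mM or more, including an additive-free tube. Thaw, centrifuge, and read the supernatant's protein absorbance, A. With A₀ from never-frozen enzyme, the precipitated fraction is 1 − A/A₀. Choose the dose where that reaches zero. Use an ultracentrifuge if possible, since a benchtop spin may remove less.

Be prepared to need tens of times the dose that flattens the trace. Submillimolar cyclodextrin does reduce damage to some proteins, but the evidence covers too few to predict yours. If you also try sorbitol, compare by precipitated fraction, because the ranking can reverse.

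Meanwhile, check your earliest hydrodynamic radii, if you recorded them. A stationary population near a micron means aggregates had already formed. Finally, assay activity, which solubility doesn't guarantee.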